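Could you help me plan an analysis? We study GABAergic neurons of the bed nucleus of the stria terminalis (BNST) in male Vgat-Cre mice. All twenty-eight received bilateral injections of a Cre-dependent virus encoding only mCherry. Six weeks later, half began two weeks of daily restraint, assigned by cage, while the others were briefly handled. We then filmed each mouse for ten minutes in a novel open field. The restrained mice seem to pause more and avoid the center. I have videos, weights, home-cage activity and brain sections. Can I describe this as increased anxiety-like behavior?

Yes, provided the ordinary open-field analysis supports it. Immobility two months after a BNST injection needs special care when the virus has killed the inhibitory neurons, because their loss can cause epilepsy, and seizures in a new arena can pass for freezing. Your virus carries only a fluorescent label. The neurons remain in place, so that reason for recording EEG does not apply, and you can proceed as usual.

1. Fix the outcomes before opening the group labels. Use percentage of time in the center as the primary measure, with center entries, total distance and immobility as supporting measures. Write down the center boundary and the minimum duration of a pause.
2. Confirm that lighting, time of day, arena cleaning and testing order were comparable between groups. Apply the same exclusion rules, such as tracking failure, to every mouse.
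3. Track all ten minutes with identical settings. Have a blinded observer score several videos by hand to confirm that the software follows the body and does not count grooming as immobility.
4. Plot every animal and estimate the group difference with a 95% confidence interval. Because restraint was assigned by cage, fit treatment as a fixed effect and cage as a random effect, or compare cage means.
5. Assess general activity. Divide distance traveled in the center by total distance, and examine the home-cage data and weights. A mouse that moves less everywhere gives weaker evidence of anxiety than one that selectively avoids the center.
6. Inspect the sections for label placement, as you normally would for the anatomical part of the project. Both groups had the same surgery and virus, so those factors are already matched.

If center avoidance holds up and home-cage activity is similar, report that repeated restraint increased anxiety-like behavior in the open field. If movement falls across the board, report reduced activity as well and soften the anxiety claim. In either case, labeling alone cannot show that the BNST neurons caused the change.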